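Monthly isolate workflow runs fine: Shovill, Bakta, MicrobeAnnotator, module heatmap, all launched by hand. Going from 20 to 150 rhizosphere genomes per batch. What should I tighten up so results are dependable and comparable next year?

Freeze your software and databases first, then put the same steps into Snakemake or Nextflow, driven by one sample sheet. Database updates can change calls on identical genomes, and at 150 samples a failed job is easy to miss. Use versioned containers, keep dated, read-only copies of the Bakta and MicrobeAnnotator databases, and store the settings in Git. Bactopia is a good alternative for assembly, QC and annotation if you'd rather maintain less code.

Add a quality gate before annotation. Reasonable starting limits are at least 30-fold coverage, CheckM2 completeness above 95% and contamination below 5%, with a flag for more than about 300 contigs or an unusual size for the genus. Mixed cultures are common among rhizosphere isolates and inflate module counts, so restreak and resequence those. Assign taxonomy with GTDB-Tk on a fixed release, which also helps catch swaps.

Filter the KO lists before scoring modules, including in older batches. MicrobeAnnotator v2.05 accepts any hit to a KOfam profile with no bit score threshold, which can falsely complete short modules. Unless your version handles these, remove KOs without a numeric threshold in your release's ko_list file and mark modules that depend on them as unassessed. Alternatively, annotate everything with anvi'o, which skips those profiles by default and can rescore them with its stray-KO option.

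Give each isolate a permanent ID using only letters, digits and underscores. Have the workflow stop on empty outputs or mismatched sample counts. Rerun three to five fixed control read sets with every batch and investigate any change in their module calls. Check a few of those calls against the KO lists and known physiology once, since a reproducible result can still be wrong. An extraction blank and one resequenced strain will cover the wet lab.

Archive reads, assemblies, proteins, raw and filtered KO lists and the numeric completeness matrix, and draw the heatmap from that matrix with a fixed scale and module order. Upgrade about once a year, reannotating the whole collection together so you never compare across database versions.

Before the first large batch, run an old batch of 20 through the new workflow and confirm that it matches before KO filtering. Use its time, memory and disk figures to size the full run. MicrobeAnnotator will probably be the bottleneck, and its light mode is much faster, but if you switch, keep the filter and rerun the older genomes that way too.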